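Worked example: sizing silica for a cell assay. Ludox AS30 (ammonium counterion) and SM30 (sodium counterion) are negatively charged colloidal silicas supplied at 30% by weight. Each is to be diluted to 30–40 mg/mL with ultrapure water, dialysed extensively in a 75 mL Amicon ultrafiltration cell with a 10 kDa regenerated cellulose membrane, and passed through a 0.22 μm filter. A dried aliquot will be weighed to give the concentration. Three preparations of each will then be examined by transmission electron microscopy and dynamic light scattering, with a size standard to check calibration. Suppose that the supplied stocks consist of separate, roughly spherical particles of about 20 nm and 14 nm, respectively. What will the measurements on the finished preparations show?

Could dialysis destabilise the particles? They remain negatively charged, with enough counterions retained to balance that charge, and removing salt extends their mutual repulsion. Dissolution is also minor. Silica's solubility is roughly 0.1 mg/mL, so even ten saturated wash volumes would remove only about 3% of the mass, or 1% of the diameter. Both sizes are retained by the 10 kDa membrane and pass easily through the 0.22 μm filter.

Electron microscopy will therefore show roughly spherical particles of about 20 nm for AS30 and 14 nm for SM30. Light scattering should show one population for each, at a similar or somewhat larger diameter, since it measures hydrodynamic size and weights larger particles more heavily.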